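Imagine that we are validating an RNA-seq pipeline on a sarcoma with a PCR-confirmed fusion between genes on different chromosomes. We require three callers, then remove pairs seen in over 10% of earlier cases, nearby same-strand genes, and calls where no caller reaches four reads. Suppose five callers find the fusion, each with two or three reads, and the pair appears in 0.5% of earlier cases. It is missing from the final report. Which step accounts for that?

Most people would check the read threshold first, and here they would be right.

You may remember that a table of past calls can eliminate a real fusion even when several callers agree, as is known for one pair in a synthetic control. But that requires the pair to exceed the frequency cutoff. Ours sits at half a percent, far below ten, so the frequency rule cannot have touched it. The genes are on different chromosomes, which rules out spacing, and five votes comfortably pass the requirement for three.

That leaves read support. The rule asks for four reads from at least one caller, and our best has three. We don't need to know why the reads are scarce to see what removed the call, and rebuilding the table would do nothing for it.

Read thresholds do sometimes cost us real drivers. If this is a known pathogenic pair, the usual exemption for listed pairs with at least two callers will recover it. So we record a loss to low read support and leave the table alone.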